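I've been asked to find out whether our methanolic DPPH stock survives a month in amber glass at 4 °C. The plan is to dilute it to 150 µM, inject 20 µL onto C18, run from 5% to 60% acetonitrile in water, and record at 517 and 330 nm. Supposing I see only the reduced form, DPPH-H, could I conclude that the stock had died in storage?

I'd be judging what is in the bottle by what leaves the column, which assumes that a reactive molecule makes the trip unchanged. But an analysis can manufacture the forms it reports, so the original looks scarce and a relative looks plentiful. PCR does this by another route: strands from two splice variants pair into looped hybrids, whose gel bands pass for variants that the cell never made.

My equivalent of the PCR is the separation. Water-rich reversed-phase gradients are known to turn DPPH radical into DPPH-H, and can erase its peak even at 1 mM. At 150 µM, a perfectly good stock could look dead. I could conclude nothing about storage.

So first I'll inject fresh DPPH alone at 0.5 to 3 mM, in 0.5 mM steps, with this exact gradient and volume. I'll divide the radical area at 517 nm by the DPPH-H area at 330 nm, and find where that ratio stops climbing, making sure the detector isn't saturated. About 2 mM is a guide, though it comes from a single system. If ours agrees, I'll compare stored and fresh solutions side by side at a nominal 2.5 mM.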